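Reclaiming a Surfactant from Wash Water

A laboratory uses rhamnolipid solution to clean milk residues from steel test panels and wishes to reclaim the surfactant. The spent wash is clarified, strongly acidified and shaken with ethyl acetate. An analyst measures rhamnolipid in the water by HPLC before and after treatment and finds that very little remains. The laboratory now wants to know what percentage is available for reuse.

Such readings arise because acid protonates rhamnolipids, which then readily leave water on contact with solvent. Their departure does not establish their destination. Proteins and peptides, which milk residues supply, can collect between the liquids as an interphase that appears to retain surfactant. Nearly complete removal can therefore accompany a recovery of half or less.

The chief decision is the pH, because acidifying too far can enlarge this layer, as can stopping short. About pH 3 suits minimal culture medium, although even there the optimum is loosely defined and trapping is an inference. Wash water needs its own check.

1. Withhold some clarified liquid for analysis. Limit protein carryover where the process permits.
2. Prepare three aliquots each at pH 2, 3, 4 and 5 using HCl. Reverse any overshoot with NaOH before solvent is introduced.
3. Combine each aliquot with ethyl acetate at five volumes to one. Agitate at roughly 250 rpm for 30 minutes at room temperature.
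4. Centrifuge and note the thickness of the interphase. Measure each liquid layer, since ethyl acetate is partly soluble in water and the volume added overstates the volume present.
5. Draw off the transparent upper phase, storing the interphase until the balance is complete.
6. Determine concentrations by HPLC and multiply by the corresponding volumes. Call the initial mass S, the final aqueous mass A and the organic mass O.
7. Calculate removal as (S − A)/S and recovery as O/S. The gap, (S − A − O)/S, estimates the share held at the boundary. A fall in aqueous protein after extraction supports this interpretation.
8. Select the pH with the largest O/S and least interphase, and report 100 × O/S as the percentage reclaimed.

Further extraction of the exhausted water will not close the gap. Rinsing the interphase with new solvent might, but this remains untested. A wash rich in peptides may form an interphase at every pH tried, in which case acid adjustment alone will not secure good recovery.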